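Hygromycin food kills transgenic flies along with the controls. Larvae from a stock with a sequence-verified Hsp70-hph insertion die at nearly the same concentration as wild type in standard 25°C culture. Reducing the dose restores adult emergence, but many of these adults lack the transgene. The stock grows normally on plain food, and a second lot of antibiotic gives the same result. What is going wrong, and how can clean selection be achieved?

The likeliest problem is too little hph expression. Hsp70 gives only basal activity at 25°C, which can be enough for G418 or puromycin resistance yet too little for hygromycin. The level also depends on the insertion site, so a perfect sequence can still confer almost no resistance. Lowering the dose then simply lets non-carriers through.

Try inducing it. Collect eggs overnight on drug food, then give 30 minutes in a 37°C water bath on days 1, 3, 5 and 7 after setup, returning them to 25°C each time. Submerge vials three-quarters, so the food is below the waterline and any parents can escape the heat. The benefit may vary between lines, so run carriers and wild type, with and without heat, at 0, 20, 35, 50, 75 and 100 µg/ml, extending the range if needed to bracket your current lethal dose. Use about 50 eggs per vial in triplicate, and compare adult counts with drug-free vials given the same heat treatment. If heat rescues only carriers, choose the lowest dose that leaves no wild-type adults while sparing carriers, and confirm by genotyping a few dozen survivors.

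First, though, check the map and the parents. The minimal hsp70 promoter used in UAS vectors lacks heat shock elements and will not respond to heat. Also PCR about 20 individuals from the untreated stock, since a largely non-carrier population would die much like wild type. If it is mixed, rebuild it from genotyped single pairs.

If heat does not help, measure hph RNA by RT-qPCR before and just after a shock, including a no-RT control. Little induction from a full promoter suggests silencing at that site, so test an independent insertion. Plenty of transcript points to a translation problem, so recheck the start codon context and reading frame.

The durable fallback is to switch to nptII with G418, or put hph under a constitutive promoter such as Actin5C or ubiquitin at a well-expressed site such as attP40 or attP2. Either is also preferable if heat shock would disturb your experiment. Meanwhile, maintain the line on plain food by PCR. For future selections, add the drug below 55°C and keep the recipe fixed, since salt and pH affect its potency. Skip live yeast paste, which lets larvae avoid the drug.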